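A brain imager might reasonably assume that cleaning the same scans twice gives the same result. But one popular cleaning program starts from random numbers, and reruns can change which processing method looks best. Statistics calculated from a single run conceal that variation.

Protein modellers can be similarly misled when comparing descriptions of the forces between atoms. Repeated simulations may agree on a winner, only for a different protein or scoring criterion to favour its rival. In both fields, the error bars leave out whatever the investigator kept fixed.

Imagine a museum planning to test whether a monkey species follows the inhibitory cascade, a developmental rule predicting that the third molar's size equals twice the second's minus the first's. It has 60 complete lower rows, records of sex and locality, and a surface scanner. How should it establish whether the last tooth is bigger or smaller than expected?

Here the thing liable to stay fixed is the meaning of "size". Like the random start or the scoring criterion, it would sit unchanged beneath every calculation. Since teeth can widen while shortening, a confident finding of excess growth might really describe shape. Unlike random reruns, however, different definitions measure different things, so averaging them would bury useful information.

Crown length and crown area can put the same third molars on opposite sides of the prediction, and neither is the proven choice. That knowledge comes from one rodent, so monkeys need their own check. The museum should measure maximum length and width repeatedly, multiplying them for area. For each measure, it should subtract predicted from observed size, divide by first molar size, and calculate a 95% interval for the mean. It should publish both directions, reserving plain "bigger" or "smaller" for intervals on the same side of zero.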